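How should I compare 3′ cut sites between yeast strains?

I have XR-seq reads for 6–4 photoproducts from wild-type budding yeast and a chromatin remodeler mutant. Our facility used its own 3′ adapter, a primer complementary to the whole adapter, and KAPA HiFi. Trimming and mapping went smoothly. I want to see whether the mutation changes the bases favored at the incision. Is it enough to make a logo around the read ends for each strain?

Screen the downstream genomic flanks for your facility's adapter's first three bases before making logos. When a fragment escapes ligation, the primer can bind similar bases within the insert, and KAPA HiFi can amplify it. Those bases get trimmed as adapter. The read maps nicely but stops too near the lesion, and your logo reports the adapter's start as cutting specificity.

Align allowing mismatches, and keep the lengths where read count times peak positional dipyrimidine frequency remains high. Look up the three bases following each read on its strand. For each strain and length, compute enrichment as the observed match fraction divided by the product of the three yeast background base frequencies.

If there is no enrichment, no filter is needed. If enrichment appears and peaks in short reads, delete every matching read, whatever its length, without trying to restore its end. Exclude matching background sites too, or you will create an artificial depletion. Check two-base matches but leave them in, and doubt any remaining adapter-like signal. Deamination cannot validate the result for 6–4 photoproducts.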